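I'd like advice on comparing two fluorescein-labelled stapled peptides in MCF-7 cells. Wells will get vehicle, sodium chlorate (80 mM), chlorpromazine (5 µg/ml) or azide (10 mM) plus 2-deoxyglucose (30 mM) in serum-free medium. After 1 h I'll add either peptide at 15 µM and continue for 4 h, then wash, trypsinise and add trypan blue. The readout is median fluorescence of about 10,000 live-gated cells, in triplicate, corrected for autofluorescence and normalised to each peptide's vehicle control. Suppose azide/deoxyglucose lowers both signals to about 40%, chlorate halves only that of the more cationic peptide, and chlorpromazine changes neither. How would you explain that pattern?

Five hours of metabolic poisoning could injure the cells, so I would first consider whether toxicity explains the drop. Your median comes from live-gated cells, though, and MCF-7 generally tolerates a few hours of this treatment. To produce a 60% fall, most gated cells would have to be failing while still appearing intact, and leaky membranes would tend to admit more peptide. Unless cell recovery or the live fraction collapses, that is unlikely.

Chlorate at 80 mM adds roughly 160 mOsm, which could slow endocytosis generally. However, general osmotic stress should affect both peptides, and the unchanged one is a useful internal control. Selective loss of the more cationic peptide fits reduced proteoglycan sulfation much better.

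The chlorpromazine result is the softest, since about 14 µM may block clathrin uptake incompletely. It is within the usual working range, and a fall in labelled transferrin uptake would confirm that it worked.

I would read the pattern as largely ATP-dependent uptake of both peptides, most likely endocytosis, with no evident requirement for clathrin. The more cationic peptide also relies on sulfated surface proteoglycans, probably heparan sulfate, for about half or more of its uptake, while the other probably associates with the membrane through hydrophobic contacts. Trypsin and trypan blue make surface-bound peptide an unlikely explanation. The remaining 40% could reflect incomplete ATP depletion as well as direct entry, and the signal measures total internalised peptide, including that in endosomes.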